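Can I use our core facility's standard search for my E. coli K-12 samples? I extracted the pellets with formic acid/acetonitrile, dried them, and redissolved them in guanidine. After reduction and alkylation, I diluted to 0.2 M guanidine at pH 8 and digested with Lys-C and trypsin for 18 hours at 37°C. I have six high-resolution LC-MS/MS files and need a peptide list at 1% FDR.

Yes, the standard search with two missed cleavages suits these samples.

That setting causes trouble when extracts like yours get only a few minutes of hot trypsin digestion in guanidine. Long, partly cleaved peptides can then make up most of the mixture, and the engine cannot identify sequences it was told to exclude. In that situation, allowing five missed cleavages can more than double the list.

Your proteins, however, had 18 hours at 37°C with two proteases and well-diluted denaturant. Those conditions normally give thorough cleavage, so there should be few heavily miscleaved peptides to recover. A higher limit would mostly add search time and candidates that are not in your tubes.

Select tryptic specificity, leave the limit at two, and set the cysteine modification to match your alkylating reagent. Keep the facility's usual mass, length and charge ranges. Search all six files against the K-12 proteome plus common contaminants and decoys, then filter to 1% peptide FDR and export your list.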